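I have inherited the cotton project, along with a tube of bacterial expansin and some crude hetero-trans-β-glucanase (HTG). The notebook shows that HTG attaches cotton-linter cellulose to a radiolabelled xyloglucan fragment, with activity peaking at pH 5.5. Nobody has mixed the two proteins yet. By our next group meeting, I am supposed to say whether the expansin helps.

Ordinarily I would compare tubes with and without expansin at 5.5, but that is where I could miss the effect altogether. Expansin's help can be negligible at HTG's optimum, greatest around 4.5 and moderate nearer neutrality. Perhaps HTG at its best loosens cellulose unaided, although that idea is untested.

So pH goes into my very first design. Taking 4.5, 5.5, 6.0 and 6.8, with expansin or its storage buffer, in triplicate, makes 24 tubes before blanks. I will check the real pH in larger mock mixtures, then run a pilot out to 24 hours to find an enzyme dose and duration that keep all four conditions linear.

After washing away noncovalent label and subtracting inactivated-HTG counts, I need two numbers per pH: the rate with expansin divided by the rate without, and their difference. A tiny denominator could flatter the first.

Wherever I see a response, I will check that it grows with expansin dose and that expansin alone makes nothing. I cannot simply pick 4.5, because the evidence is thin and my preparations may peak elsewhere.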